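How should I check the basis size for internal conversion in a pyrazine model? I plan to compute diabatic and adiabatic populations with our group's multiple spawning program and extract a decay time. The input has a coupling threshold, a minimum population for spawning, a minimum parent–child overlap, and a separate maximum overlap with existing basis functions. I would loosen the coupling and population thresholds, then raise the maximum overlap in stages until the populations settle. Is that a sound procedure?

Yes, go ahead. Raising an overlap limit fails as a convergence procedure when the same number also sets the minimum overlap between parent and child. FMS90 works that way: a child must exceed omax against its parent at the spawning point, then stay below omax against existing functions after back-propagation. In a two-dimensional butatriene cation model, pushing that shared value to 0.9 discards useful children and slows transfer.

Your input gives those two tests their own thresholds. Raising your maximum overlap leaves the parent requirement untouched, so you can treat it purely as a redundancy limit.

1. Choose one set of initial conditions and reuse it throughout, so that sampling differences do not masquerade as basis effects. Decide how small a population change is negligible for your decay time.

2. Hold the minimum parent–child overlap at your usual value during the series.

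3. Set the minimum population for spawning to 0.01 or below, so that weakly populated functions can still pass amplitude to the other state.

4. Lower the coupling threshold in stages until the populations stop changing. Give this step plenty of attention, because a high value can miss a great deal of transfer.

5. Raise the maximum overlap in stages, as you proposed. Each increase relaxes only the rule that rejects a child for resembling an existing function too closely.

6. At every stage, overlay the population curves and count accepted and rejected spawns. Monitor norm and energy for numerical trouble as usual, but judge convergence from the populations, since conservation does not reveal absent functions.

7. When another increase changes the populations by less than your tolerance, adopt those settings, run the full ensemble, and fit your decay time.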